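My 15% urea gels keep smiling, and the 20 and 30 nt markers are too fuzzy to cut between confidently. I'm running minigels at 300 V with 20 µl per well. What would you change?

I'd drop to about 180 to 200 V and load 5 to 10 µl per well. Smiling usually means the centre of the gel is hotter than the edges, which is likely at 300 V, while 20 µl makes a tall starting band in a gel with no stacking layer. Prerun for 20 to 30 minutes in fresh 1x TBE, and fill the outer chamber to spread the heat if your tank allows. The plates should feel warm but comfortable to touch.

The next likeliest cause of fuzziness is urea leaching into the wells, so flush them with a syringe immediately before loading. Mix samples and markers with an equal volume of 2x formamide loading buffer, heat at 70 °C for three to five minutes, and chill on ice. If you need the whole sample, precipitate it with glycogen and resuspend in 5 µl, or split it across lanes. Run until the bromophenol blue nears the bottom. At 15%, it travels at roughly 10 nt and xylene cyanol at roughly 30 nt.

For a quick diagnosis, run the same amount of marker in 5 µl, in 20 µl, and mixed with a spare sample. If only the 20 µl lane blurs, volume is the problem. If the mixed lane blurs, suspect salt or overloading, so add a 75% ethanol wash and stay below about 10 µg of total RNA per lane. If everything blurs, try a fresh marker aliquot and a new gel, with fully dissolved urea, fresh APS and at least 30 minutes to polymerise. A precast TBE urea gel is a good fallback and will show whether casting is at fault.

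When cutting, avoid the outermost lanes, fill empty wells with 1x loading buffer, and flank your samples with markers so you can follow any remaining curve. Stain with SYBR Gold and cut under blue light. If you're after microRNAs, start just below the 20 nt marker to keep the shorter isoforms.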